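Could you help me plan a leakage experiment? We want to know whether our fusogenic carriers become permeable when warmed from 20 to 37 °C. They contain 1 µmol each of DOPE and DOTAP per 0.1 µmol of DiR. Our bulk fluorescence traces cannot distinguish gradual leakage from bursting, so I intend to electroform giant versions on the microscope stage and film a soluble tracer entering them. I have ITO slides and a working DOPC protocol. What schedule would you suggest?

Move the growth step off the stage and into a chamber held at 3 ± 1 °C, or you will probably have nothing to film. Your DiR content favors nonlamellar connections even at ambient temperature. These are the suspected obstacle to swelling, and surface treatment plus a stronger field cannot substitute for cooling.

First, secure the vesicles. Vacuum-dry 15 µL of 1 mg/mL lipid on nitrogen-plasma-treated slides for 15 minutes. Swell it cold for three hours in 150 mM sucrose across a 1 mm gap, trying progressively higher amplitudes than your protocol specifies.

Second, prepare glass with avidin (1 mg/mL for 10 minutes, then a rinse). Let the sample sediment in osmotically balanced glucose for 30 minutes at 20 °C. Should nothing arrive, verify how cold the chamber really was.

Third, add tracer and follow individual settled vesicles during warming, alongside a sample kept at 20 °C. Use a fresh aliquot with the same thermal history for each ramp, since heat-induced structures may outlast the heating.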